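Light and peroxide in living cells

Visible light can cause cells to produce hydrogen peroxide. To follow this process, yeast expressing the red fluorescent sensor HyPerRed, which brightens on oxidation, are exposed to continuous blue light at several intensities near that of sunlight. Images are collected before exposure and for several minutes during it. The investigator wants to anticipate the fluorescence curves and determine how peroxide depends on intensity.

Each curve arises from two competing processes. Oxidation brightens HyPerRed by at most about twofold, while blue light bleaches it cumulatively, despite its red emission. Expect raw fluorescence to remain level for about two minutes and then decline. The strongest light gives the steepest, lowest curve, even though it generates the most peroxide. Reading brightness as peroxide therefore mistakes both the direction and the ranking.

The signal is the extent to which the sensor fades less than its peroxide-insensitive variant, C199S. Record cells expressing this variant at every intensity, with identical settings and timing. For both probes, normalize each cell's median fluorescence to its value before illumination, so that f(t) = F(t)/F(before). Then calculate, for each time and intensity:

R(t) = f_sensor(t)/mean[f_C199S(t)]

R should climb above 1, and further under stronger light. It measures relative change and assumes that both probes bleach alike.

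Evidence for the curve's shape is limited, so establish the plateau length and fading rate on your own instrument. Dim or intermittent light, or a large peroxide dose, may allow raw fluorescence to rise.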